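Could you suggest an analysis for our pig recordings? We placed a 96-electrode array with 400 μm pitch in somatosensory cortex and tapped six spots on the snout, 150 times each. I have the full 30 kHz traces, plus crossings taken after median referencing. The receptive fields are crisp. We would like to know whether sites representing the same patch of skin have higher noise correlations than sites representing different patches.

I would revisit spike detection first. Sites with similar receptive fields tend to be neighbours, and neighbours can share background voltage that the median leaves behind. It can drive them across threshold together, creating the very effect you are seeking while receptive fields and spike shapes remain convincing. Even 5% shared artifacts would lift a true correlation of 0.05 to about 0.10.

For every pair, find what proportion of crossings have a partner within ±0.5 ms. Expect the other channel's rate times 1 ms by chance, or 4% at 40 spikes/s. If many pairs exceed chance, whiten the traces across channels and threshold again as follows.

1. Run a third-order 300 Hz Butterworth high-pass in both directions. Discard dead electrodes and subtract the median across the rest. Call this channels-by-samples matrix X.
2. Factor its covariance into EΛEᵀ and calculate W = E(Λ + εI)^(−1/2)Eᵀ, using the smallest ε that stabilizes tiny eigenvalues. This ZCA transform keeps outputs tied to electrodes, which your snout map requires.
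3. Label everything beyond 3σ in WX as a spike or artifact.
4. Calculate the covariance of X again without the labelled events, rebuild W and apply it to every sample. Don't skip this, or the spikes themselves will shape the transform.
5. Take negative crossings at 6σ of the whitened background, aligned to their troughs. Adjust that level after viewing the waveforms.
6. Drop deflections larger than 20σ, and retain only the deeper trough when two lie within 0.2 ms.

The approach rests on limited macaque experience, so graph coincidences and correlations by distance before and after. You want the excess gone with most rates and shapes preserved. Lost spikes reduce correlations too, so match rates if necessary.

Then compare same-patch and different-patch pairs at similar separations. Bear in mind that drift and pooled neurons can still elevate correlations, and that any true submillisecond synchrony evoked by the taps could be distorted.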